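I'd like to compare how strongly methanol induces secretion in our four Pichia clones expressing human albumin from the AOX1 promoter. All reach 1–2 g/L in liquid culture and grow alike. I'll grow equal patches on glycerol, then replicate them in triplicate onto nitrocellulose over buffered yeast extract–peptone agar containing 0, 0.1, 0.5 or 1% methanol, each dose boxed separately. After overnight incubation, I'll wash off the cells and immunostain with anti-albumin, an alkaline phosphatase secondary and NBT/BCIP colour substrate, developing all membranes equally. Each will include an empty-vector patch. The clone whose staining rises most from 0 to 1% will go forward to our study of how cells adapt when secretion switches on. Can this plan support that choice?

I need the change in colour to track the change in secreted albumin, so I'll start at the cells. Glycerol carried over could delay AOX1 induction, but equal patches of similarly growing clones should share that delay. Methanol can travel as vapour, which the separate boxes handle. The empty-vector patch covers staining from yeast material and medium.

On the 0% plate, though, the cells have left glycerol repression, so I expect some AOX1 expression. It should be a small fraction of the induced level, but these clones make grams per litre, and the empty vector cannot account for real basal albumin.

Once secreted, albumin either binds the membrane or passes into the agar. How much arrives? If I assume 1 g/L accumulates over three days from 20–100 g/L of dry cells, that is roughly 2–10 µg per milligram of cells overnight. A patch with even a few tenths of a milligram per square centimetre could deliver around a microgram or more over that area. Nitrocellulose nominally holds about 100 µg/cm², so it may not fill, although peptone components could compete for binding and let albumin escape.

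Bound albumin then has to become colour, and here the limit is tighter. Alkaline phosphatase with NBT/BCIP detects nanogram amounts or less. At microgram loads, I expect antibody binding and precipitate darkness to plateau. Even basal secretion at 1% of the induced level could give tens of nanograms per square centimetre and stain clearly.

So the induced patches risk looking equally dark whatever they secrete. The largest rise would then belong to the clone with the faintest 0% patch, regardless of how much secretion methanol added. A low baseline is useful for studying a switch, but it would not establish the strongest induction. If basal staining also nears the ceiling, all four could appear unresponsive. Equal development and triplicates would only reproduce that compression, and the intermediate doses may saturate too.

I wouldn't choose a clone from this plan. I'd shift glycerol-grown cells into liquid medium with 0 or 1% methanol, collect supernatants after the same overnight interval, and assay serial dilutions against albumin standards. Using only readings within the standard curve, I'd take forward the clone with the largest increase in albumin per unit biomass.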